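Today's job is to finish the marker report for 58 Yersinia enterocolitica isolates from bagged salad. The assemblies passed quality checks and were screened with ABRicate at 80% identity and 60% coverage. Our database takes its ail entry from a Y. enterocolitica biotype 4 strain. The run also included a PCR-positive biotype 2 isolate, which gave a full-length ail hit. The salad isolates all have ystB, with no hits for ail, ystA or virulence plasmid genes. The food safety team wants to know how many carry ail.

The answer looks like zero, so I should ask whether this search could have given any other answer. With stock VFDB at these cutoffs, a collection of true Y. enterocolitica carriers can come back entirely blank for ail. That probably happens because the reference comes from a different Yersinia species and is too divergent. Hits for other genes offer no protection, so ystB alone would not reassure me.

First, where did our reference come from? It is from Y. enterocolitica itself. That settles the main worry, because there is no gap between species for the alignment to bridge.

Second, does the search work in practice? The biotype 2 carrier went through the same run and its gene was found at full length. It is the right species, it was established as positive independently, and it is a different strain from the one that supplied the reference.

Third, do the other markers agree? Having ystB without ystA or the virulence plasmid is the usual biotype 1A pattern, in which ail is normally lacking. An isolate with ystA or plasmid genes and no ail would have needed another look, but there is none.

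I can therefore read these negatives in the ordinary way. I see no reason to change the cutoffs or rebuild the analysis around annotation.

All that remains is the write-up. I will record the software and database versions, the source of the reference and the control result. The report will say: "ail was not detected in any of 58 assemblies at 80% identity and 60% coverage, using a Y. enterocolitica reference. A known carrier of the same species was positive in the same run." I will avoid calling the isolates harmless, because this gene cannot establish that and the clinical role of biotype 1A is unsettled.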